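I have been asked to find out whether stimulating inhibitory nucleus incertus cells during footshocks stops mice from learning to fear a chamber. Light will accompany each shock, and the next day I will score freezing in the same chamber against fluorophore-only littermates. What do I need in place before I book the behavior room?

Ordinarily I would test with the laser off and call low freezing failed learning, but that could miss a stored association. After this stimulation has been paired with shock, repeating it evokes freezing even somewhere unfamiliar. Labs get differing results, so I must check our mice. A reversible rise confined to opsin mice trained with light would show stored fear, though not necessarily of the chamber. I will add opsin mice shocked without light and book OFF-ON-OFF sessions (5, 3 and 2 minutes) in both the training chamber and a novel one, counterbalancing their order.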